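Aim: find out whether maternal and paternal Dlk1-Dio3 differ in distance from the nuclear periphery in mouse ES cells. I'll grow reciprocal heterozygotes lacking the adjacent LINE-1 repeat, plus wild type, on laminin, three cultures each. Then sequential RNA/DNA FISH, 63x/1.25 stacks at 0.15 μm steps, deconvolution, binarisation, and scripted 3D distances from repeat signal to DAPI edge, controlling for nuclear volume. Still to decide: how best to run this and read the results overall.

My DNA signal reports wherever the repeat probe hybridises, so in a heterozygote it marks the intact chromosome. A maternal deletion shows me the paternal allele, and vice versa. LINE-1 elsewhere could add signal, but I'd readily see that: a specific probe gives two loci in wild type and one in heterozygotes, allowing for replicated doublets.

The DAPI edge reports chromatin, so could it misplace the periphery? Chromatin lies against the lamina, and any blur or threshold offset, roughly 0.1 to 0.2 μm, should affect both alleles alike. Faking a difference would need a parent-specific edge error, which is unlikely with matched processing. With no true difference, I'd see overlapping distributions from the reciprocal lines.

I'd go ahead as planned, processing genotypes together with one thresholding rule and correcting axial chromatic shift. I'd compare maternal and paternal distances by culture, accounting for nuclear volume, and check that pooled heterozygote distances resemble wild type. Using nascent Gtl2/Meg3 RNA to mark the active maternal allele, I'd also compare alleles within wild-type nuclei, which guards against differences between lines. Agreement would support a parental difference in position, though not lamina contact or a causal effect on expression.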